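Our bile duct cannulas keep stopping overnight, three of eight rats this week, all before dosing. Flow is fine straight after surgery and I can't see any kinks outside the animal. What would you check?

My first suspect is an internal kink, or the tip pressing against the duct wall once the rat wakes and moves. Necropsy the failures before pulling the tubing, since that is the quickest way to separate the causes.

A swollen duct with a clear cannula points to position. Use a short, blunt bevel, keep the tip below the hepatic duct junction, and anchor the tubing in line with the duct, leaving slack inside. Check that the ties aren't pinching it. Bile in the abdomen means dislodgement or a tear, so add a retaining bead and strain relief.

A plug suggests clot or sludge. Insert gently, minimize narrow connectors, and cannulate above the pancreatic ducts to keep their secretions out. Use a wider bore if the duct allows.

If everything is open and the duct is collapsed, suspect low flow from a cold, dehydrated or bile salt depleted rat. Provide warmth, fluids and analgesia, and return bile through a duodenal loop until dosing, or infuse taurocholate.

Tonight, check that the swivels pass saline freely and that the collection tubes are vented and below the animal. Expect roughly 0.5 to 1 mL an hour. Avoid forceful flushing toward the liver, and have any rat with stopped flow assessed promptly. If failures continue, compare surgeons and tubing lots, or buy precannulated animals.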